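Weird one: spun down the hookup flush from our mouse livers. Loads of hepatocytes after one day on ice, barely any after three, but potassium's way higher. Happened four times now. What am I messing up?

Probably nothing. The first flush can rank injury backwards: by day three, hepatocytes may burst before you can count them, or only detach after sustained perfusion. Four repeats suggest a real effect, though potassium alone can't prove lysis, because cold cells leak it and UW is full of it.

Try setting that flush aside, recirculating for three hours at room temperature and measuring the hepatocyte share in the mixed reservoir. That share rises with injury in rat livers, but for mice, check that it puts fresh, one-day and three-day livers in order.

On the next flush, also check an unspun drop with trypan blue and measure ALT or LDH in the supernatant:

- High enzymes with debris and bare nuclei point to lysis. Use enzyme release as your readout for that flush, since counts will understate the damage.
- Intact cells before the spin but few afterward mean you're losing them in processing. Spin promptly at 100 to 200 g for five minutes, cold, with a low brake, and resuspend with wide-bore tips.
- Few cells and little debris, with patchy flushing or high pressure, suggest cells are trapped in a swollen liver. Check the cannula and collect later fractions rather than pushing harder.

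Keep the flush volume the same each time, and run plain storage solution as a potassium blank, since carryover can swamp the signal. If it's still unclear, H&E on one lobe from each time point should show whether the three-day livers really are worse.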